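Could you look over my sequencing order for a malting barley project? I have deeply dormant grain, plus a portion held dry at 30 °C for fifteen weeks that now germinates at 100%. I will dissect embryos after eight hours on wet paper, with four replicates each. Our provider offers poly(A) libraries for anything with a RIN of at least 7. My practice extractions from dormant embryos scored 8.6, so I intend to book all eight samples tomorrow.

Your 8.6 describes only the dormant grain. Warm, dry afterripening can cost about two RIN units without reducing germination, and the gap can persist through early imbibition. Your working forecast for stored grain is therefore 8.6 − 2 = 6.6, which would fail the provider's rule. That allowance is borrowed from limited red rice evidence, so test it in barley.

Before booking, extract a few samples of each kind in one session. If the dormant ones stay high and the stored ones sit together around 6 to 7, accept the difference as a likely consequence of storage. Suspect your technique if both drop, replicates scatter or scores fall far below 6.

Then get written agreement to proceed near 6, using a tolerant preparation such as ribosomal depletion for every library.

Because RIN will follow dormancy status, entering it as a covariate could remove the effect you want. Add grain from both lots imbibed for days under conditions too cold for germination. If the two stored sets have similarly low RINs but only one diverges in expression, degradation alone is a poor explanation.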